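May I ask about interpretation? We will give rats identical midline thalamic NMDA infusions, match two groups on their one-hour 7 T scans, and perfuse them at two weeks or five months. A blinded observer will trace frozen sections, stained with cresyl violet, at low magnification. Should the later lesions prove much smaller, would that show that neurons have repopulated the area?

It depends on whether your marker means the same thing at both times. If an outline is drawn partly from a reaction that subsides, it can contract with no reversal of the loss. Cresyl violet shows glia as well as neurons, and gliosis probably recedes over those months, so you could infer regrowth where none occurred.

Such tracing can capture only half the NeuN-defined lesion, and estimates can more than halve between your time points while NeuN volumes change little. The scans can't supply a true starting size, because they identify successful infusions but overstate damage roughly fivefold. Evidence from other labs is mixed, so test this directly. Stain an adjacent series for NeuN in both groups and outline the neuron-free zone, including gliosis. If only the cresyl violet volumes fall, don't claim repopulation.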